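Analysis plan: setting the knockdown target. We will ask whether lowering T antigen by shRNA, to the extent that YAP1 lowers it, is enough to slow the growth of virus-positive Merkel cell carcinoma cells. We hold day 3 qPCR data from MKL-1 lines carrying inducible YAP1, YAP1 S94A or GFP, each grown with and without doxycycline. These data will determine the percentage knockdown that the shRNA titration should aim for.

The target will come from wild-type YAP1 relative to GFP. Although S94A is defective in TEAD binding, it can raise T antigen expression, so using it as the baseline would prescribe too deep a knockdown. For each line, we will calculate L = log2(induced/uninduced). We will report W = L(YAP1) − L(GFP) and M = L(S94A) − L(GFP) separately, with two-sided tests. The target percentage will be 100 × (1 − 2^W), which we expect to be around half. Any positive M will be recorded as the mutant's own activity and excluded from the target.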